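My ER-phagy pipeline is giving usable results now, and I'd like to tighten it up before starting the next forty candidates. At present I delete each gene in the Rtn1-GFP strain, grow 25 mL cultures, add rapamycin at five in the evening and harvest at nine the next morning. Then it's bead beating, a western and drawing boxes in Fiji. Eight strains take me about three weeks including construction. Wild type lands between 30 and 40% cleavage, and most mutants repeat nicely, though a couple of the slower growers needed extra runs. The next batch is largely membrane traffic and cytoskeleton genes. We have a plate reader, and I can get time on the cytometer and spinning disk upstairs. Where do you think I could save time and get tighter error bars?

I'd first measure viability at harvest. Dying cells distort cleavage, which might explain your variable slow growers. Pilot wild type, atg1Δ and those strains at 0, 4, 8 and 16 hours, with propidium iodide on the cytometer, and flag samples below about 90% viability. ER reporter cleavage is slow, so keep 16 hours for strains that stay viable.

The biggest time saving is building all forty in parallel, using 96-well transformations or crossing the reporter into the deletion collection. Keep two or three independent isolates and freeze them immediately, since sick strains acquire suppressors.

Expect severe actin-patch mutants such as end3Δ to die overnight, even if the collection copy looks healthy, as it may be suppressed. For those that die, save repeat blots by using an auxin degron and scoring an early step, the rise in Atg11 puncta colocalizing with Atg40 between 0 and 3 hours of rapamycin.

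Then drop to 3 mL cultures in 24-well deep blocks, using plate reader growth curves to stagger inoculation so everything receives drug near OD600 0.5. Replace bead beating with five minutes in 0.1 M NaOH, followed by pelleting and heating in sample buffer, checking once against your current method. Quantify unsaturated free GFP over total GFP with a fixed Fiji macro, normalise to wild type on each gel and repeat on three days.

For larger batches, Rtn1-Rosella on the cytometer allows live-cell gating and saves most blots, although acidification mutants give false hits. Save the spinning disk for colocalization and checking hits, and confirm those by complementation.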